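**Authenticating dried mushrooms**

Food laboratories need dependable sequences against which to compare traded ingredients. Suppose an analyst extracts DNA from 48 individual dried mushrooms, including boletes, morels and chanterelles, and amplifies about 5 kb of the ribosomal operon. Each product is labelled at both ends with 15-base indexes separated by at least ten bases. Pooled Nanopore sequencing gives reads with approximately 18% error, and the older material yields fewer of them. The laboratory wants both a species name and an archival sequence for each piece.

Ten reads may be enough to name a mushroom, but an archival sequence needs more, and they must come from the right piece. Relaxing the index match raises the count at the expense of that second requirement.

Wide index spacing offers less protection than it appears to. A heavily miscalled index, an alignment shifted by indels, or a chance match beside the true index can each place a morel read among bolete reads. Consensus software cannot be trusted to overrule such intruders. Moving from two permitted edits to four can turn an average of about two errors per thousand bases into about twenty.

First, therefore, assign reads only when both indexes lie within two edits of an expected pair. Configure the primer allowance separately. Second, apply quality and length filters and tally what remains. Thirty reads is the working minimum, and runs should be sized to leave 100 or more. Third, retry pieces below the minimum at three edits. Those still lacking reads go back on the sequencer.

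Fourth, search each piece's reads against a local library. Another mushroom from the same run suggests misassignment. A storage mould may instead have been amplified from the piece itself, in which case it carries the correct indexes and must be removed by its sequence. Fifth, assemble and polish the consensus.

Finally, validate the settings, because the evidence behind them covers few organisms and older chemistry. Leave some index pairs unused, demultiplex at several tolerances, and work below the point where unused pairs or wrong taxa claim a sharply larger share. For a few well-covered pieces, make consensuses from repeated random subsets of increasing size and score them against independent sequences, with and without indels. A residual error near 0.1–0.2% is reasonable. A curve that is still descending at the routine depth calls for more sequencing.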